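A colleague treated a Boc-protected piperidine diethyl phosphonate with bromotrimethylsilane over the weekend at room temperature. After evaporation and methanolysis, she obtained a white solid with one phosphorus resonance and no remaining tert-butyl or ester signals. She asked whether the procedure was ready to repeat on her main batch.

Those observations cannot exclude N-ethylation by the ethyl bromide released, which can occur even without base. She should run a small portion with 3-mercaptopropyl silica and triethylamine present to intercept it. Use three to four equivalents each of thiol and base in dry acetonitrile, add about eight of bromotrimethylsilane at 0 °C, and let it warm. Once cleavage finishes, filter, evaporate, hydrolyze in aqueous methanol and desalt. Precedent is narrow, so she should compare both samples for an extra 28 mass units and an N-ethyl quartet near 3.2 ppm.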